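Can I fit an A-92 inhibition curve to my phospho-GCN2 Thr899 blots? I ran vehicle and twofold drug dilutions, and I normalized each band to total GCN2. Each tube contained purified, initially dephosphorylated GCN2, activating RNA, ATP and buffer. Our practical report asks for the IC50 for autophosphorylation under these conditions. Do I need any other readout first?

You can fit those bands. Thr899 can mislead when you are choosing a dose to block eIF2α phosphorylation in cells, because A-92 may achieve that while autophosphorylation persists. Labs differ on this, so check phospho-eIF2α if you move into cells. Your tubes contain purified kinase, however, and autophosphorylation is exactly what you were asked to measure. Confirm that the reaction time and blot signal are in their linear ranges, express each ratio relative to vehicle, and fit against log concentration. Report the autophosphorylation IC50 together with your ATP concentration.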